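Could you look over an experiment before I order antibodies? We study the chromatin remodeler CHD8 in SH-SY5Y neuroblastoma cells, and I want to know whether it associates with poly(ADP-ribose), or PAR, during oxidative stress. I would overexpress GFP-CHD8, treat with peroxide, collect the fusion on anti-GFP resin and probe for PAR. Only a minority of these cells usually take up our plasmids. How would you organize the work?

Start by finding out whether cells carrying your fusion still accumulate PAR. Overexpressed CHD6 strongly lowers peroxide-induced PAR in HEK293 cells, leaving a co-immunoprecipitation with too little to recover. Its relative CHD4 does not lower PAR in A549 cells, so family membership cannot predict what CHD8 will do.

Transfect GFP-CHD8 and GFP separately. Give each 5 µM inhibitor of PARG, the enzyme that degrades PAR, for 1 hour, with or without 1 mM peroxide in medium. Untransfected cells would dominate your lysate, so stain for PAR and score only green cells. Confirm that peroxide raises PAR in the GFP control.

If CHD8 cells respond similarly, try your pull-down, accepting a negative only with clearly induced PAR in the input.

If they respond much less, load streptavidin beads with biotin-PAR and quench with biotin. Mix 5 µL with 2 mg of NETN extract containing protease and PARG inhibitors for 2 hours at 4 °C, wash and probe for GFP. Run biotin-only beads, GFP extract and CHD4 alongside. Book the staining first, and let it choose your assay.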